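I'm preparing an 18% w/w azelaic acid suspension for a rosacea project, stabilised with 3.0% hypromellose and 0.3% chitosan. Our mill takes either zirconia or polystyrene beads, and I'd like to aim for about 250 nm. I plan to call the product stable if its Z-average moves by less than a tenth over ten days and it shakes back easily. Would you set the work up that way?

I would drop that size target. Below about 400 nm, these suspensions usually leave the mill containing needles, even when Z-average and redispersion look fine.

Use 0.45–0.55 mm polystyrene beads for 240 minutes at 4000 rpm with constant cooling, and accept larger particles. Warm storage can still produce needles, so examine sealed, undiluted films at 200× and 500×, initially and after ten days at room temperature and 40 °C. Fail any batch with needles above 2 µm, and apply your drift limit only to those remaining.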